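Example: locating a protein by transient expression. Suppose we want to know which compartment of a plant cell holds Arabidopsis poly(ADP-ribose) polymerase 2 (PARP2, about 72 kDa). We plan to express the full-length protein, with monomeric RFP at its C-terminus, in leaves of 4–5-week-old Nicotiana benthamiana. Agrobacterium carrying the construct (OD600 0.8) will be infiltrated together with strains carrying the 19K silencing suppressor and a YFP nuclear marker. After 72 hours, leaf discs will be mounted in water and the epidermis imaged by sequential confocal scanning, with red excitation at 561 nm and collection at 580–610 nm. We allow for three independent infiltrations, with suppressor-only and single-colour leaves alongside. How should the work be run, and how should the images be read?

The first thing I would weigh is whether RFP could dictate the location. Monomeric RFP is about 27 kDa, has no targeting signal and normally spreads through cytoplasm and nucleoplasm. Your fusion is about 99 kDa, well above the roughly 40–60 kDa range where passive nuclear entry becomes slow. The tag would need real targeting activity to concentrate it there, so that explanation is weak. Cleaved RFP would add a diffuse cytoplasmic and nuclear signal, rather than an exclusively nuclear one.

Overexpression could saturate import, but transport takes minutes, while RFP matures in roughly an hour and protein accumulates over days. Any overflow should mainly affect the brightest cells. Optical confusion should also be small, since YFP is barely excited at 561 nm and chlorophyll emits mostly above 650 nm. Your control leaves will check both.

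Run it as planned. Set gain and background using the suppressor-only and single-colour leaves, avoid saturated pixels, and image freshly mounted discs away from cut edges. Take z-stacks through dim and moderately bright cells, because the vacuole presses the cytoplasm into a thin, easily missed rim. I expect red signal coinciding with the YFP-marked nuclei, with little in the rim or cytoplasmic strands. That pattern across three infiltrations supports nuclear localisation of PARP2 in this system. If substantial cytoplasmic signal appears, check for cleavage with an anti-RFP blot before assigning a second location.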